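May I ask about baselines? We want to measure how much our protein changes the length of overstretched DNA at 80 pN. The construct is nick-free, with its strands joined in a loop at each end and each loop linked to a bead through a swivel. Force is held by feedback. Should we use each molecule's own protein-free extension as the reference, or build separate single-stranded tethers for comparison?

One might worry that shortening will raise the force, but your feedback prevents that. The setup also recalls a subtler problem, in which an added material brings an idle support under load and the resulting recoil passes for a structural change. In peeled DNA, proteins probably do this by coupling the slack strand to the taut one, which is worth about 0.05 nm/nt at your force.

That requires one strand to start out slack. Yours has no nick or free end from which to peel, and both strands run from bead to bead, so they share the tension before any protein arrives. There is no idle strand to recruit.

Take your first option. Record each molecule's bare extension at 80 pN, add protein, wait for a plateau, and report the difference per base pair as the length change of overstretched DNA.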